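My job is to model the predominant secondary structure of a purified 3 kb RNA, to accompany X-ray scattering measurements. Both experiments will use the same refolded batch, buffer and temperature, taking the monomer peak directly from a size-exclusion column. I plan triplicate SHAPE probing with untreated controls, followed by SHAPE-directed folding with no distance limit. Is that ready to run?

Aggregation is the obvious worry with a long transcript, but taking the fresh monomer peak addresses it.

I'm also letting a score decide which pairs get into the model, and scores tuned to typical cases can shut out real but atypical ones. That does harm when the atypical cases are among those being sought. In a hunt for functional long-range pairings they would be: SHAPE can hide such contacts, probably because some form only briefly or with proteins. I would then want candidates from a fold without SHAPE too.

Here, though, I'm asked what most molecules look like in this very solution. A helix that forms only in cells doesn't belong in the answer, and penalizing reactive strands steers the model toward the population that the beam will see.

The plan can run as written. I'll subtract the untreated background, check that the replicates agree, fold with the normalized reactivities, and report the SHAPE-directed structure as our model of the dominant conformation in that buffer.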